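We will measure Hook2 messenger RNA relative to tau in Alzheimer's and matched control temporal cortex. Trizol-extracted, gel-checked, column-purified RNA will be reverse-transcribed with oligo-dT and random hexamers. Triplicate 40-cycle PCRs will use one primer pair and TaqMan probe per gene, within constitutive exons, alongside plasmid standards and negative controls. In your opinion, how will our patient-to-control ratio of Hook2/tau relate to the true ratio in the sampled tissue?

Let's write down what we calculate: Hook2 over tau in patients, divided by Hook2 over tau in controls. Anything that scales both genes within a sample, such as RNA yield, cancels in the first division. Anything that affects one gene equally in every sample, such as a difference in reverse transcription efficiency, cancels in the second. To mislead us, an error must affect the genes differently and also differ between groups.

Could splicing do that? If a primer sat in an exon skipped more often in disease, we would lose transcripts from the count, and tau certainly has variable exons, notably 2, 3 and 10. But we have placed both assays in constitutive exons, so the isoforms are counted together. Even a 20 percent error would need about a fifth of one gene's transcripts to lose a normally retained exon in just one group, which is unlikely.

Next we have postmortem degradation, which can be worse in Alzheimer's tissue and need not affect both messages equally. We are checking the RNA on gels, the hexamers free us from needing an intact link to the poly(A) tail, and TaqMan amplicons are short. With broadly comparable RNA quality, the remaining bias should be small.

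We might also amplify genomic DNA, since the assays lie within exons. That would matter if it approached the abundance of the scarcer cDNA, presumably Hook2, but Trizol followed by a column usually leaves little. If a no-reverse-transcriptase control comes up at least five cycles later, DNA contributes roughly 3 percent or less.

So we should expect our patient-to-control ratio to track the true ratio in the sampled tissue closely, within ordinary qPCR error. It describes Hook2 relative to tau in that tissue, including any changes in tau expression or cell composition.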